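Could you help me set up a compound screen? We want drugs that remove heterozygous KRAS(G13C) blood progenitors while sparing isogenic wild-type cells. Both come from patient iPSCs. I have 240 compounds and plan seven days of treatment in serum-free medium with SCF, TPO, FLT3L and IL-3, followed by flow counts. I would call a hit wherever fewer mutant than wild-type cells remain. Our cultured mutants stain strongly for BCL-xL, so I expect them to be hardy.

Change your hit rule first, because it could select inactive compounds. These mutants tend to cycle and survive better in SCF plus FLT3L, but fall behind wild type when IL-3 is present. Their BCL-xL stain describes only the cells that lasted.

1. Sort lineage-negative CD34+CD43+ cells and seed equal numbers.
2. Pilot SCF plus FLT3L, that pair with IL-3, and your full cocktail. Labs disagree about the reversal, so verify it across independent differentiations.
3. Calculate cells as viable events × beads added / bead events. See whether IL-3 takes the mutant-to-wild-type ratio below one, and whether EdU and Annexin V/7-AAD, with dying cells included, explain it.
4. Choose the screening medium from vehicle-well variability. Lean medium shows the mutant advantage, but poor viability may make it too noisy. Rich medium is workable, although mutants are already handicapped there.
5. Divide every treated count by its own genotype's vehicle count in that medium. Call hits where this fraction is reproducibly lower for mutants.
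6. Retest hits without IL-3, where viability permits, before claiming selectivity beyond your cocktail.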